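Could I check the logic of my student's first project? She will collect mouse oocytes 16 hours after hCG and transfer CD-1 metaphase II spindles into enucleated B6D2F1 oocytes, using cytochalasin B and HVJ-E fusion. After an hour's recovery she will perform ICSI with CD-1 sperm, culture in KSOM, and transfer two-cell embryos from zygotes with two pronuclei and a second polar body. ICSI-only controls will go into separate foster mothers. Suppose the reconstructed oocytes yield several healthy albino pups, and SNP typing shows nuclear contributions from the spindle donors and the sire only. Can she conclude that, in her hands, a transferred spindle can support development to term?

Her claim requires that the pups' maternal chromosomes came from a transferred spindle, so the thing to check is whether such pups could arise by another route.

The obvious candidate is incomplete enucleation. However, B6D2F1 mice carry functional tyrosinase alleles from both parental strains, so a retained recipient genome would give pigmented pups. Keeping both spindles would usually produce an extra pronucleus and a triploid embryo, which would not become a healthy pup. The SNP result independently excludes both possibilities.

Oocytes collected at 16 hours are beginning to age, and manipulation could activate some of them. But ordinary mouse parthenotes cannot reach term because of imprinting, and these pups carry the sire's alleles. An albino foster mother mated to an incompletely vasectomized male could produce her own albino litter, so coat colour alone would not settle parentage. Your stated typing assigns the pups to the spindle donors and the sire, which disposes of that too. ICSI-only controls might share those parents, but they are carried by separate females.

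The reconstructed oocytes also differ from the controls in their exposure to cytochalasin B, HVJ-E and extra handling, and potentially in their cytoplasm. That would complicate explaining a difference in birth rates, but she is only claiming that development to term can occur, for which several verified pups suffice. Likewise, a little CD-1 cytoplasm, including mitochondria, will accompany each spindle. That is a normal part of the procedure and does not alter the fact that the spindle was transferred.

I see no material risk of a false positive here, and she should go ahead as planned. With those results, she can conclude that, in her hands, a transferred spindle can support development to term.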